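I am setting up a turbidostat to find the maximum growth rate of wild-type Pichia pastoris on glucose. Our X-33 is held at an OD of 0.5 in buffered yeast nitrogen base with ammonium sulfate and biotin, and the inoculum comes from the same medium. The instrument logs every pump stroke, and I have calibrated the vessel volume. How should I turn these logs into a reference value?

Normally you would equate the steady dilution rate with maximum growth, but here it may reflect slow histidine synthesis. Although sold as wild type, X-33 has a defective His4 (C557G).

Repeat the run with 40 mg/L filter-sterilized L-histidine in the inoculum, vessel and reservoir. Calculate µ as average flow divided by culture volume. Then double the histidine, and accept the lower dose only if µ stops rising.

For the wild-type reference, run the ancestor Y-11430 (CBS7435), because X-33 also inherited over 70 other mutations from GS115 that supplementation cannot correct.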